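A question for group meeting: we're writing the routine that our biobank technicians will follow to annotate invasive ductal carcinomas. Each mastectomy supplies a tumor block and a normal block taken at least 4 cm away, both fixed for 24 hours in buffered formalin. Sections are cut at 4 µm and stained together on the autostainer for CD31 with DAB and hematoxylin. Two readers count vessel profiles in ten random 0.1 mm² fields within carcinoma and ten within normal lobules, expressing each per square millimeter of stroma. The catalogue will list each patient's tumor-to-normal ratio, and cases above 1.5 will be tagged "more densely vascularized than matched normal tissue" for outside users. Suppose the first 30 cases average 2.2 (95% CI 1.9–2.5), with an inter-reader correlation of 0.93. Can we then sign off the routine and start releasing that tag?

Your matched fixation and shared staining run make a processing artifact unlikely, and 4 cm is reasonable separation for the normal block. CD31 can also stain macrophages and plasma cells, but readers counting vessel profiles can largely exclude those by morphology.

Does identical staining mean equal detection, though? Your measured ratio is the true ratio multiplied by the fraction of vessels detected in tumor, divided by the fraction detected in lobules. If detection in lobules were two-thirds as good, a patient with equal densities would already reach your 1.5 cutoff. Neither a correlation of 0.93 nor a narrow interval would reveal that.

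The arithmetic cannot tell you whether detection really differs, and CD31 is a standard marker that you would have little reason to doubt. It took experiments on this tissue, so far limited, to suggest that CD31 can miss half or more of normal lobular capillaries while labeling carcinoma vessels well. Those capillaries stain for CD36, and adding von Willebrand factor does not recover them. Findings are mixed between laboratories, so you should check your own assay rather than apply a correction factor.

Hold the sign-off and the tag. Stain about ten tumor and normal pairs for CD31 and CD36 in distinguishable colors, keeping your present CD31 conditions. Count every vessel carrying either marker once, using morphology to separate capillaries from CD36-positive fat cells, and calculate the fraction that CD31 detects in each tissue. If the fractions match, you can release the tag. Otherwise, rewrite the routine around both markers and recalculate every patient's ratio.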